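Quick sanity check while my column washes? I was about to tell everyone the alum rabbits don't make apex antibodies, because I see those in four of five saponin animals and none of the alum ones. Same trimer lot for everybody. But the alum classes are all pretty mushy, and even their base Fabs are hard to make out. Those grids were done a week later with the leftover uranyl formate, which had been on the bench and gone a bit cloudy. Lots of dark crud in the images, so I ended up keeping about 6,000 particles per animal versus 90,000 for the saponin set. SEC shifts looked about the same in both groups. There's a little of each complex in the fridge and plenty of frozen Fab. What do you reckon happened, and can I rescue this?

Hold off on telling them. The old uranyl formate had probably precipitated, leaving you with poor contrast and 15 times fewer particles. If even base Fabs are hard to see, you could easily miss apex ones. The similar SEC shifts suggest Fabs bound, but can't tell you where. This should be quite rescuable.

1. Make fresh 2% uranyl formate, filter it and keep it dark. Freeze spare single-use aliquots.
2. Test it on plain trimer, then stain the refrigerated complexes on freshly glow-discharged grids. Crisp base Fabs would confirm a staining problem. Apex Fabs would settle the question, but their absence wouldn't, since Fabs can dissociate in storage.
3. For the real comparison, remake complexes from frozen Fab and stain straight after SEC. Include at least one apex-positive saponin animal, ideally all five.
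4. Collect about 90,000 good particles each and process them identically.

Meanwhile, reclassify 6,000 random particles from a positive saponin animal. If the apex class disappears, numbers alone could explain the difference.

If good alum grids still show nothing, check by competition ELISA with an apex monoclonal. For now, say that four of five saponin animals have apex responses and the alum grids need repeating.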